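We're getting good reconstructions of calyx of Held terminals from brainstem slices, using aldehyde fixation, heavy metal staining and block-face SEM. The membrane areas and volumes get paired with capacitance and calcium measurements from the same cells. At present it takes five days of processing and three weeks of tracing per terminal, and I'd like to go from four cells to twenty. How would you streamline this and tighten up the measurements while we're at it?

I'd tackle tracing first, since sixteen more cells would take 48 weeks. Train a 3D U-Net on three existing reconstructions, test it on the fourth, and proofread in webKnossos or similar. Aim for days per terminal, judging accuracy by area and volume. If it struggles, trace every fifth slice and interpolate, correcting fine processes by hand.

Keep your staining protocol, but process four to six samples together. A fluorescence stack of each patched terminal and micro-CT of the block will speed up targeting.

For accuracy, the main concern is that aldehyde fixation and dehydration alter volume and shape, while your physiology comes from living terminals. More cells won't remove that bias. Take the fluorescence stack live and compare landmark distances with the EM to estimate each cell's shrinkage, keeping fixation delay and osmolarity constant. This won't resolve fine processes, so if those matter, compare a few high-pressure frozen slices.

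Measure areas from meshes with fixed smoothing, because counting voxel faces inflates them, and verify the z step. Subtract mitochondria and other organelles from volumes used for calcium calculations. Include the axon stub when comparing area with resting capacitance, and investigate cells far from about 1 µF/cm². Finally, have a second person independently proofread three terminals, blind to the physiology, to put a number on your measurement error.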